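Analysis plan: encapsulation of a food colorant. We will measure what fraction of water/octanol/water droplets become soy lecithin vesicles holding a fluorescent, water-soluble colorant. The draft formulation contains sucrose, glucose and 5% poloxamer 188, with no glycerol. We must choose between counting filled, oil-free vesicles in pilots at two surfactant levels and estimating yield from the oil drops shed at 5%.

Glycerol is absent at 5% poloxamer, a combination in which DOPC/DOPG vesicles can burst while still shedding oil. Counting shed drops could therefore score failures as capsules. Labs get different results, and for lecithin this is a risk to check.

We will count filled vesicles at 5% and 0.1% w/v, with identical surfactant delivery, tallying oil-capped ones separately. An adequate oil-free yield at 5% will keep the draft formulation. Rupture at 5% alone will move us to a salt-free 0.1% pilot with no poloxamer added downstream.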